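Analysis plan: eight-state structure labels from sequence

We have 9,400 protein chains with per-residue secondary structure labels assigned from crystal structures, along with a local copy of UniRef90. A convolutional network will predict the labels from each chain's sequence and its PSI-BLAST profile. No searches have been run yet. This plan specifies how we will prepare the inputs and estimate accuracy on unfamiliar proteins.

A profile arises when PSI-BLAST aligns database hits to a query and scores each amino acid at each position. That profile drives the next search, which reaches more distant relatives. Their local structure can differ from the query's, which probably explains why accuracy can fall with each added round. The customary choice of round 3 alone may cost one or two percentage points, so our primary input will stack rounds 1 and 2.

1. We will first reserve test chains below 25% identity to every training and validation chain.
2. We will search each full sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, writing profiles with `-out_ascii_pssm`. A round's profile means the one built from its hits. Without the last-round flag, the saved profile lags a round behind.
3. We will allow thousands of hits, since the top few in a redundant database carry little variety. The inclusion E-value will start at 0.001, purely by convention.
4. We will confirm on a few chains that both files appear. Searches that converge early will reuse their first profile.
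5. We will join both 20-column log-odds blocks to the one-hot sequence, giving 40 profile features per residue. We will ignore the percentage columns, which can cost a couple of points if used instead. We will also omit the usual sigmoid, which flattens strong scores, although its penalty is small and less certain.
6. Results vary between laboratories, so we will compare the stack against each round alone, and raw against sigmoid scores, on validation data. We will use several seeds and bootstrap over chains. If many chains have few hits, we will try appending round 3 on a subset.
7. We will freeze these choices and score the test set once, because heavily reused validation data can overstate accuracy by a few points.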